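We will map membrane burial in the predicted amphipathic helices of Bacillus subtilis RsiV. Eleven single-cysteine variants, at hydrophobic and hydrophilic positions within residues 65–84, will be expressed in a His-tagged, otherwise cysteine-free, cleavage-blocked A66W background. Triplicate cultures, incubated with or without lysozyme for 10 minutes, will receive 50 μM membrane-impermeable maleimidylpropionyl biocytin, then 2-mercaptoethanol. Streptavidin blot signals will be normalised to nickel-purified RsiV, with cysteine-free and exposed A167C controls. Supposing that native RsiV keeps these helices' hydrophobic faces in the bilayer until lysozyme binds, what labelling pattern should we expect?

Several variants replace a residue on the very face thought to anchor the helices, so the cysteine could in principle loosen the contact it is meant to report. However, cysteine is small, uncharged and fairly hydrophobic. One substitution costs roughly 1 kcal/mol or less in interfacial binding, while the rest of the face remains intact and the transmembrane segment holds the helices at the bilayer. An unusually sensitive position would appear as an isolated site labelling without lysozyme. Changing the overall reading would require most of the hydrophobic substitutions to release the helices independently, which is unlikely.

Without lysozyme, we therefore expect little or no labelling at hydrophobic-face positions, because buried thiols are poorly ionised and inaccessible to the reagent. Hydrophilic positions facing the solvent should label clearly, with intermediate signals possible near the lipid boundary. Protection should thus recur about every three to four residues within each helix.

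With lysozyme, the protected positions should gain signal per unit of purified RsiV, while already exposed positions should change much less. A66W prevents cleavage, so the released form will remain available for purification. A167C should label strongly in both conditions, and the cysteine-free protein should stay at background.

A reproducible, lysozyme-dependent gain concentrated on the hydrophobic face will be read as support for helices that lie in the membrane surface at rest and become exposed when lysozyme binds.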